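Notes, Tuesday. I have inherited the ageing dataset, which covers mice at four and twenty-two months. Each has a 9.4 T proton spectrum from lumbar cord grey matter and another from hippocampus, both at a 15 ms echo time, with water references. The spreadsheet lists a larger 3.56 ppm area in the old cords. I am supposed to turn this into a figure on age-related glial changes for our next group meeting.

I should refit the raw spectra with glycine alongside myo-inositol before drawing anything. Lumbar grey matter uses glycine heavily as a transmitter, and its singlet probably dominates this peak. The spreadsheet's areas blend both compounds, so the familiar glial reading does not follow.

I'll simulate the basis for our sequence and extend the window to 4.2 ppm. A real myo-inositol increase ought to show at 4.06 ppm as well. Misplaced voxels and water lines wider than about 28 Hz get excluded, and I need to see that age leaves creatine/water unchanged.

I have little to go on for old animals, so the hippocampus is a useful control. Dropping glycine should clearly spoil the 3.45–3.65 ppm fit only in cord. I'll also request phantoms and a few 30 ms scans, where glycine should survive as myo-inositol fades.

My Cramér-Rao cutoff will be about 15%, with the number passing shown for each age. If myo-inositol rarely passes, I'll write "undetermined". Gliosis stays out of the caption unless someone has stained sections.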